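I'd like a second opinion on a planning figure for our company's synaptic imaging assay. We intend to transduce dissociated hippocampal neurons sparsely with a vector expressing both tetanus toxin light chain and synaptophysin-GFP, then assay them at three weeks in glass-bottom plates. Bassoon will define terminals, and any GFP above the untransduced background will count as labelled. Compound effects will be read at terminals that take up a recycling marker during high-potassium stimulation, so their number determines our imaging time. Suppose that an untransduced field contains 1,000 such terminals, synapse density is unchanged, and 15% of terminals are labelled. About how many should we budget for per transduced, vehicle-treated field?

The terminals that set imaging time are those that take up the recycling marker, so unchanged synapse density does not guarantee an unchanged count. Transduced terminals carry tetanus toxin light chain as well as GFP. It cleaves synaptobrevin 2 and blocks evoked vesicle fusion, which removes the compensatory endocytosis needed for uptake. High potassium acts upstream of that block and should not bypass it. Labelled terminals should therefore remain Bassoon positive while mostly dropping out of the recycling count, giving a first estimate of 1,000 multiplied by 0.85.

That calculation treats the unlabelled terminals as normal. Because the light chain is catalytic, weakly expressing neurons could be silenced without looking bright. Would counting everything above background catch them? Only if GFP becomes visible before the toxin becomes effective, and sharing a vector does not ensure that. Detection takes many fluorescent molecules per terminal, while a trace of enzyme can keep cleaving for days. Many apparently unlabelled terminals could therefore be silent too.

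That makes 850 a ceiling, and the real count will probably fall materially below it. One hidden silent terminal per labelled one would leave 700, and two would leave 550. The true ratio cannot be calculated from the labelling.

I would provisionally budget about 600 per field, roughly 1.7 times the untransduced imaging time, and replace that guess with a pilot measurement. Compare the share of GFP-negative Bassoon puncta that take up marker in transduced wells with the share in untransduced wells. If they match, 850 is usable. If the transduced share is lower, hidden silencing is the likely cause, and the budget should be 850 multiplied by the ratio of the two shares.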